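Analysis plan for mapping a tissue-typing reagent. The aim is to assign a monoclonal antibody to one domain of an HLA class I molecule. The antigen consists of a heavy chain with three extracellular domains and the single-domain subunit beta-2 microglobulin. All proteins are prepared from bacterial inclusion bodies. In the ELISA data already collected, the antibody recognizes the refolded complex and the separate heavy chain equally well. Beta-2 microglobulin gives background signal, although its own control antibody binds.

Only the heavy chain will be subdivided. A nonreactive subunit deserves further testing when it contains smaller domains that might bind on their own, as can happen with antibodies against glycans. Beta-2 microglobulin is already an individual domain, and these bacterial products carry no N-linked sugars to knock out. We will therefore titrate the antibody against the three heavy-chain domains, verify coating, subtract blanks, and compare each curve with that of the parent chain. The epitope will be assigned to the domain that retains binding. If none does, we will test adjacent pairs.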